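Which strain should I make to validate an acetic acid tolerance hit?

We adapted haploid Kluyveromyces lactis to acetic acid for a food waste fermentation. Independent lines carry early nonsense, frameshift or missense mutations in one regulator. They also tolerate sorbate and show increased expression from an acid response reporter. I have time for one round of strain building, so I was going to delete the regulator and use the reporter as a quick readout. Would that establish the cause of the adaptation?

Spend that round rebuilding the mutations you found. Even repeated stops and frameshifts do not prove complete loss of function. A deletion could match your lines on sorbate and the reporter, yet grow worse than the ancestor on acetic acid.

Pick several alleles, with at least one missense and one apparent null. Edit each exact nucleotide change into the native locus of the unevolved parent, leaving the remaining coding and regulatory sequence alone. If editing leaves a marker, give the wild-type control the same insertion.

Spot tenfold dilutions of the parent, edited strains and corresponding evolved clones on your selecting medium, at the same acid concentration and pH, and on unstressed medium. An allele is sufficient if its edited strain matches its evolved clone.

Add a deletion if you can borrow one, but call it equivalent only if it also matches on acetic acid. A sensitive deletion would not rule the gene out. Evidence for such reversals is narrow, and deletions often do agree, but these plates will tell you. If the edits fall short, backcross to find other contributors.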